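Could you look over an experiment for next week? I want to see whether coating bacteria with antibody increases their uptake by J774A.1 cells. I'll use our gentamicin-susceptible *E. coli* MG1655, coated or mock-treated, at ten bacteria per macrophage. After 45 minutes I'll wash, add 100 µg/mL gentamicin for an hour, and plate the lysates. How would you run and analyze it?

A hasty count would mistake extracellular survivors for uptake if the antibiotic step left many alive relative to the number inside. That is a concern with *Bordetella bronchiseptica* S798, where J774A.1 cells give back only about 0.01% of the inoculum and a 30-minute treatment needs approximately 1 mg/mL, going by bench experience alone. For that organism, I would titrate the drug on free bacteria before comparing anything.

You have susceptible *E. coli* and an hour of exposure, which is just what the standard dose suits. You don't need a dose series or extra gentamicin. I would run it this way:

1. Seed equal numbers of macrophages, with replicate wells for coated bacteria, mock-treated bacteria and no bacteria.

2. Dilute and plate both bacterial suspensions after the coating step, so each has its own measured input. Use an antibody concentration that doesn't clump them, since a clump forms a single colony.

3. Infect at ten bacteria per cell for 45 minutes, keeping the timing the same across groups.

4. Wash, then add 100 µg/mL gentamicin for the hour you planned.

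5. Check that the monolayers remain healthy and equally dense, because lost cells take their bacteria with them.

6. Wash away the antibiotic, lyse with 0.1% Triton X-100, and promptly plate serial dilutions.

7. Convert colonies to viable bacteria per well, divide by the matching input, and multiply by 100 for percent recovery.

8. Repeat on separate days, calculating the ratio of coated to mock-treated recovery for each day.

Go ahead with your gentamicin step unchanged, and read a ratio consistently above one as more viable bacteria inside the macrophages after coating.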